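A hasty reader of disease scores might dismiss a useful plant resistance gene. The gene can sharply reduce virus and yellowing while leaves curl almost as badly as ever. On a combined severity scale, curling dominates, and protected plants still rate as sick.

Bacterial biofilm assays invite a similar mistake. Oxygen-free respiration can thicken the film on a well's floor, but a heavy ring at the liquid surface swamps that change when all the stain is dissolved together. In each case, a component that barely responds obscures one that responds strongly.

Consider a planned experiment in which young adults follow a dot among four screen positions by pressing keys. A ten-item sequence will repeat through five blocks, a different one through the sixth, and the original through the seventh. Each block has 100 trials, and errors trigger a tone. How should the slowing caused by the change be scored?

The components here are stretches of time. Early transfer trials correspond to the yellowing or the floor film, and later ones to the less responsive remainder. Evidence from gaze indicates that adaptation begins within two or three cycles. Readjustment takes similarly long, so block seven may also start slowly. A whole-block contrast would therefore probably make the disruption seem modest.

Unlike symptoms or regions of a well, these phases have no visible boundary, so the division must be chosen before seeing the data. Twenty trials is a reasonable, though unvalidated, window. Plot median correct reaction time for each cycle, and subtract the end of block five from the early transfer window to obtain initial cost. For adaptation, compare equally long early and late transfer windows, subtracting the corresponding change in block five. Score recovery apart, and omit block seven's first three cycles if using it to correct for drift.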